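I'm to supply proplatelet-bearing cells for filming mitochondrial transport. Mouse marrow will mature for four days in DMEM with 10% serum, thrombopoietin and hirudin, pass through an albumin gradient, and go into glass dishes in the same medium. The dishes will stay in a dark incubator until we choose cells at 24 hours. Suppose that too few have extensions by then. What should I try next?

Phototoxicity is the usual suspect in live imaging, but these cells won't yet have been illuminated.

What strikes me is that one medium serves for both growing the cells and getting them to perform. When growth needs cycling and the final act belongs to one phase of the cycle, continued stimulation can keep cells from settling in that phase. Megakaryocytes mature by repeatedly copying their DNA, yet extend proplatelets almost only in G1. Serum probably keeps mature cells moving on, so I could discard good preparations as duds.

I'll keep serum for maturation, since early arrest could limit ploidy. Straight after the gradient, I'll wash gently without it and resuspend in warm, serum-free DMEM, which can bring more cells to form proplatelets within 24 hours. Marrow cells usually need hirudin in serum, but starvation works without it.

Other labs' results are mixed, so I'll split three independent preparations between the two media, with equal thrombopoietin, and compare viability and absolute numbers of cells with beaded extensions. Starvation also gives smaller, more numerous tips, so I'll film some cells in serum alongside the starved ones.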